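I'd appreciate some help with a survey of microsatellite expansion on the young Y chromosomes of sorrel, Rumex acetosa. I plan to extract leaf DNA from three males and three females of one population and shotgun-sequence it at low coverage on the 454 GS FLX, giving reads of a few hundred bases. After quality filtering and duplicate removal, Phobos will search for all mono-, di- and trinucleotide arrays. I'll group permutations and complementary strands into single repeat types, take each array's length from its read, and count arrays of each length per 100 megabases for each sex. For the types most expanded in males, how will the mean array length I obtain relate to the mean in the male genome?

No array can measure longer than the read containing it. That matters little for ordinary microsatellites of a few dozen bases, but strongly expanded Y arrays can reach hundreds or thousands, and these will be recorded as shorter pieces. With 300-base reads, a true mean of 30 bases would appear as roughly 27, whereas 300 would appear as roughly 150.

For your most expanded types, the measured mean will therefore underestimate the male genomic mean, probably substantially, and understate the difference from females. More coverage won't fix this. Report those means as lower bounds, record the fraction of arrays touching a read end, and compare total repeat bases per 100 megabases. Sizing the long arrays requires longer reads.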